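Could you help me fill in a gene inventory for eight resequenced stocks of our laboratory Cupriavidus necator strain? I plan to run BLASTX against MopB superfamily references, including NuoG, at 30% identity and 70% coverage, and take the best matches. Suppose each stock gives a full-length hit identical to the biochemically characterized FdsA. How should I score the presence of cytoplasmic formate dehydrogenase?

You can take those labels directly. Extra checking is needed when hits merely resemble an enzyme, because apparent NuoG subunits without the metal ligand can then pass as formate dehydrogenase. Your hits would be identical to characterized FdsA from end to end, so they would necessarily contain its ligand. Run the search as planned, and record the locus, reference accession, identity and coverage for each stock. With the matches you describe, score the gene as present in all eight.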